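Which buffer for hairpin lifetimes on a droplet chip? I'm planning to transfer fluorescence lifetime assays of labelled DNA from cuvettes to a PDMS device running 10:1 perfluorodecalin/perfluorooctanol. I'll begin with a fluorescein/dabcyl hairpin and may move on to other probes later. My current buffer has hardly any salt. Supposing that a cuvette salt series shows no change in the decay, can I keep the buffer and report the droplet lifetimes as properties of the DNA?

A quick run in that buffer would pass off a droplet effect as normal DNA behaviour. Low salt distorts this hairpin's decay in your carrier, even though the cuvette decay is the same as at 150 mM NaCl. Switch to 25 mM Tris, pH 7.5, with 150 mM NaCl and 0.2 mM MgCl2, at 1 µM DNA. Feed that buffer to all aqueous inlets so that mixing doesn't dilute the salt.

Is that sure to work? For this hairpin and carrier, you can rely on 150 mM NaCl to remove the distortion. For other probes, it is the place to start, but success isn't established. Split an equilibrated sample of folded probe between cuvette and droplets, measure both on one instrument, and look for lifetime or amplitude differences beyond repeat scatter.

If an assay must have low salt and those decays disagree, a surfactant designed to keep biomolecules off the interface is the first thing to try. It is unproven for this distortion, so repeat the comparison with it. For the hairpin you have now, go with 150 mM NaCl.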